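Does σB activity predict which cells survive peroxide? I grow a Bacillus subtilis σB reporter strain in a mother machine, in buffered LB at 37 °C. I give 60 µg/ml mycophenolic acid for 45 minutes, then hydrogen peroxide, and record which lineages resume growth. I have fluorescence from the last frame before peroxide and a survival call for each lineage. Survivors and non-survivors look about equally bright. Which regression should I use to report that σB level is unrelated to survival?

The detail that matters is your 45 minutes of mycophenolic acid. At that dose, the reporter takes about 190 minutes to get halfway up and then settles at a sustained high level. Your schedule is closer to what suits 40 µM CCCP, whose transient response is half-maximal in about 20 minutes. You probably compared barely induced cells, and no regression can repair that.

First run the drug alone, imaging every 10 minutes for at least 10 hours. Find when (mean − baseline)/(maximum − baseline) stays above about 0.9, and deliver peroxide there. Expect roughly 6–8 hours after drug arrival, although that range is extrapolated from one setup. Advance both pump switches by your dye-measured tubing delay.

For each lineage, average the last four to six frames before peroxide arrives and subtract its pre-stress baseline. Check that the mean is flat, and base exclusions only on pre-challenge frames. Then fit a logistic regression of survival on that score. Include elongation rate and run DMSO and ΔrsbP controls, since prolonged nucleotide depletion could affect survival independently of σB.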